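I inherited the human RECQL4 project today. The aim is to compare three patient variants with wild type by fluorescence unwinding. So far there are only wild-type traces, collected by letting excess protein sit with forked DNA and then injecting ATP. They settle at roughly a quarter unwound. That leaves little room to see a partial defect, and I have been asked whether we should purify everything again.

Before spending weeks on columns, I should find out whether that ceiling comes from how we start the reaction. Every trace had DNA first. Giving a helicase ATP first can roughly double its plateau, and fresh protein run the old way would never tell me that. I only know this for yeast Hrq1, so it needs testing here.

I will split one aliquot. Half gets five minutes with the fork and is started with ATP. Half gets five minutes with ATP and magnesium and is started with the fork. Temperature and final concentrations must match. I will check that basal kcat × premix enzyme concentration × time is small relative to the ATP supplied.

Then I will fit exponentials and compare total amplitude and rates, with ATPase-dead protein as the control. A clean monomer peak would not excuse skipping this, because monomers can respond too.

If ATP first helps, I will measure every variant both ways and label the yields accordingly. Otherwise, reannealing, inactive protein and ATP depletion come next.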